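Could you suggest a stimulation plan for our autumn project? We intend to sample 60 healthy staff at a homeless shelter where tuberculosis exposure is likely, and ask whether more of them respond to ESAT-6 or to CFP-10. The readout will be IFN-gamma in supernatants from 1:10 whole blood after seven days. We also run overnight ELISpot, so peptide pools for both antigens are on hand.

Most people would reach for those ELISpot pools, but in seven-day diluted blood they produce little or no IFN-gamma in most exposed adults. You could end up comparing two columns of near-zero values. Use recombinant ESAT-6 and CFP-10, each at 5 µg/mL, which give far larger responses. Experience differs among labs, so begin by running pools and proteins on a few known responders and unexposed donors, with an endotoxin-matched irrelevant protein to reveal nonspecific signal. Unless the pools perform at day 7, compare the two antigens as proteins and save the pools for ELISpot.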